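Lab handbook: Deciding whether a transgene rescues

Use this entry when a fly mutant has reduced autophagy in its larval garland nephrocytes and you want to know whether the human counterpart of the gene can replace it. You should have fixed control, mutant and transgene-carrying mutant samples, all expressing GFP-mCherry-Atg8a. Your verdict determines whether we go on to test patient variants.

1. **Expect rescue to make the mutant dimmer.** Working autophagy apparently removes the reporter rapidly in these cells, so a defect lets GFP build up.
2. **Match driver, temperature and UAS number.** Balance the rescue construct with a neutral transgene, because an extra UAS can reduce reporter expression and imitate rescue.
3. **Run Tor and Atg5 RNAi alongside.** They should give low and high GFP, respectively. Reports from other labs are inconsistent, so proceed only if yours do.
4. **Hold imaging settings constant.** Keep all cells above background and unsaturated so that differences remain measurable.
5. **Record whole-cell mean GFP minus background in a standard plane.** Skip puncta and color ratios, because large autophagosomes are lacking and mCherry is irregular.
6. **Average per animal and divide by the control mean.** Select cells by one rule and start with five to ten larvae per genotype, since animals are the replicates.
7. **Score a fall from the mutant level toward one as provisional rescue.** Confirm it by electron microscopy before making variants, because cell size and synthesis also affect brightness.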